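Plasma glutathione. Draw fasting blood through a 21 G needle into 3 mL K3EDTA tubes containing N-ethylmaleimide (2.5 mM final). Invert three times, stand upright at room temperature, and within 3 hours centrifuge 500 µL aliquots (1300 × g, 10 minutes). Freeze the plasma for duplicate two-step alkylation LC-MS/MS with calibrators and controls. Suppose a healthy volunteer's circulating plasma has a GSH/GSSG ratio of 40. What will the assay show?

The detail that matters is the wait of up to three hours before the plasma is separated from the cells. Red cells contain roughly 2 mM glutathione, almost all reduced, whereas plasma contains only a few micromolar. Escape of just 0.1% of the cellular pool would add roughly 1.5 µM to plasma, which is comparable to the amount being measured.

N-ethylmaleimide prevents GSH from oxidising after collection, but it does not keep glutathione inside cells. It enters them readily and forms the GS-NEM adduct, which can reach the plasma through export, leakage or slight haemolysis. The assay counts that adduct as plasma GSH. Some GSSG escapes too, but the cellular GSH/GSSG ratio is in the hundreds, so the added material is much more reduced than the plasma pool. For illustration, plasma with 2 µM GSH and 0.05 µM GSSG that gains 4 µM and 0.01 µM respectively would read 100.

The assay should therefore show a ratio above 40, possibly severalfold higher after the longest waits, and rising with time before centrifugation. Duplicates will agree and calibrators will pass, because the extra glutathione really is in the separated plasma. An absence of visible haemolysis will not exclude the problem.

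To approach the circulating value, keep the N-ethylmaleimide, centrifuge within minutes of the draw, remove the plasma without disturbing the cells, and record the interval for every sample.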